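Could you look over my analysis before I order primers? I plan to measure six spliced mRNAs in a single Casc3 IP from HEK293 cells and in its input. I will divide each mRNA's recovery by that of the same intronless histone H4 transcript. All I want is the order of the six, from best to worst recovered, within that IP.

A hasty verdict would reject your ranking because of its histone denominator, and that would be a mistake. The concern comes from Casc3 crosslinking to human intronless RNAs, taken together, above control levels. An enriched reference makes fold enrichment too small and can hide weak binding. Reports vary from lab to lab, so anyone claiming enrichment over background should check the reference in a matched control IP.

You, however, want only an order within one IP. All six recoveries are divided by the same positive number, which cancels whenever you compare two of them: (A/H)/(B/H) = A/B. No amount of Casc3 on the H4 transcript can make two targets trade places.

Confirm that your primers amplify at close to 100% efficiency. For each transcript, calculate ΔCq = Cq_input − Cq_IP, and score each target as 2^(ΔCq_target − ΔCq_H4). Treat differences within technical scatter as ties, and label the values as recovery relative to H4. Keep your reference and sort the six as planned.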